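A marker seems exclusive until it meets something that its validation left out.

In mouse colon, the standard surface-marker rule for dendritic cells also admits unusual macrophages. They lack CD64, the protein normally used to reject macrophages, and so inflate the dendritic cell count.

Likewise, the gene-deleting mouse line Ucp1-CreERT2 appears confined to brown fat when likely organs are tested. Yet it also acts in a few cells of the brain's choroid plexus. Both labels cover more than their names admit.

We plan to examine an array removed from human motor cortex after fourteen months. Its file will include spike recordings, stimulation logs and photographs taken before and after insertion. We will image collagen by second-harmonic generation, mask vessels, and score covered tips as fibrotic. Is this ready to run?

Again, a single marker assigns identity, so anything sharing it joins the count.

| Selector | Intended | Also selected |
|---|---|---|
| Surface rule | Dendritic cells | Macrophages |
| Cre activity | Brown fat | Choroid plexus |
| Collagen | Scar | Normal pia |

Pia pulled out with an array can cover its tips and exaggerate fibrosis. Masking vessels leaves that collagenous membrane in the score and discards the means of recognising it. Revise the plan:

- Image before cleaning, and trace vessels from the tip side.
- Overlay mirrored traces and the electrode grid on the pre-insertion photograph. Matching paths indicate pia, though scar may coexist.
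- Check those electrodes' recordings. Large spikes persisting into late sessions favour displacement at removal over failed penetration.
- Label coverage pial, probably fibrotic or unresolved, and omit pia from fibrosis scores.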